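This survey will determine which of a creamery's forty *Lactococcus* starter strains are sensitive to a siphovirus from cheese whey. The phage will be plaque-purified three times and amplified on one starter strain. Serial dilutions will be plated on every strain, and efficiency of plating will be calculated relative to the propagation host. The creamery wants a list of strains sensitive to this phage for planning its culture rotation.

Whey often carries several phages, and the only assurance that this lysate contains one is the number of picks. That assurance has failed for soil myoviruses on an isolate identified as *Paenibacillus larvae*, where a triple-purified stock held two unrelated phages. Whether dairy stocks behave likewise needs a direct check.

We will therefore sequence the survey lysate itself and assemble every read de novo, aiming above 100-fold coverage per genome. All well-covered contigs will be identified, and questionable regions examined at read level.

One phage genome free of mixed bases will allow us to assign the plating efficiencies to the siphovirus. Because a trace contaminant could go unseen, starters yielding just a few plaques will have those plaques identified by PCR.

A second genome or mixed bases will prompt an attempt to regrow each phage, on a strain lacking both, from a plaque shown to carry it alone. Until those new stocks are verified and the survey repeated, the creamery's list will be titled "Strains sensitive to the whey lysate."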